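At 30 mM lidocaine, mouse nerves release the peptide CGRP even without the two ion channels that are indispensable at 10 mM. The stronger stimulus recruits a separate process, partly fed by internal calcium stores. What strikes me in this reading is that a test can open a detour around the very thing being tested.

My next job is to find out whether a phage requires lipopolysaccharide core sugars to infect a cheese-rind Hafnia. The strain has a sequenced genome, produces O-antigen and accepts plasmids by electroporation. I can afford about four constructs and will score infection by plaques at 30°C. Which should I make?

A plaque says as little about its route as released peptide does, so a detour would hide the dependence here too. Cutting the core's main chain could be my 30 mM: O-antigen would go with it, perhaps exposing a protein receptor, and I would wrongly dismiss the core. That is possible in Salmonella and worth checking in Hafnia.

I have no dose to lower, so I need a smaller lesion that leaves O-antigen attached. I'll look for a side-branch transferase, on the model of Typhimurium's waaB, and verify the deletion's ladder on a gel. The other constructs will be its complement, one truncation, and ΔwaaL as that truncation's reference. Each gets an adsorption assay, plaques or no plaques, starting at 0.01 phage per cell for 20 minutes.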